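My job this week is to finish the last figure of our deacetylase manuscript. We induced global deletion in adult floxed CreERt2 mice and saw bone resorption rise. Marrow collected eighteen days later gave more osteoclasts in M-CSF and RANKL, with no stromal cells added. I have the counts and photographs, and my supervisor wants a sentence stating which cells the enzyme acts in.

It is tempting to write "cell-intrinsic", since the plates agree with the bones. But these macrophages differ from controls in two ways: they lack the enzyme, and they spent eighteen days in an animal lacking it. Altered stroma or hormones could have primed or enriched the precursors. That alone might produce everything in the photographs, and another cohort would repeat the ambiguity. I have to move the deletion to after isolation.

First, I will prepare macrophages from floxed CreERt2 mice and Cre-negative littermates, none ever given tamoxifen. This is the choice that matters most.

Second, I will split every preparation between vehicle and 4-hydroxytamoxifen before any RANKL. I will begin at 300 nM for 72 hours and adjust for deletion and survival.

Third, I will check the target itself by genomic qPCR or immunoblot. A sensitive reporter could light up while much of our gene remains intact.

Fourth, I will differentiate with both standard and submaximal RANKL, so that a ceiling cannot mask an increase, and keep M-CSF-only wells as negative controls. I will score multinucleated TRAP-positive cells, TRAP in the medium and hydroxyapatite resorption.

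Fifth, I will calculate treated minus vehicle per mouse, subtract the Cre-negative average from the Cre-positive average, and set the confidence interval beside our existing effect.

If the phenotype reappears, I can argue for an intrinsic role. If deletion is efficient and the interval lies near zero, well short of that effect, other cells become the better explanation. Lineage-restricted Cre lines could then locate them. I would still allow for earlier progenitors or signals missing from culture, and co-delete paralogues before dismissing the family. An inhibitor offers no shortcut, since it may hit other targets.

Carry-over is documented too narrowly for me to guess the outcome. Today's sentence will read: "Knockout marrow has increased osteoclast-forming capacity, which may reflect either gene loss in precursors or their previous environment."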